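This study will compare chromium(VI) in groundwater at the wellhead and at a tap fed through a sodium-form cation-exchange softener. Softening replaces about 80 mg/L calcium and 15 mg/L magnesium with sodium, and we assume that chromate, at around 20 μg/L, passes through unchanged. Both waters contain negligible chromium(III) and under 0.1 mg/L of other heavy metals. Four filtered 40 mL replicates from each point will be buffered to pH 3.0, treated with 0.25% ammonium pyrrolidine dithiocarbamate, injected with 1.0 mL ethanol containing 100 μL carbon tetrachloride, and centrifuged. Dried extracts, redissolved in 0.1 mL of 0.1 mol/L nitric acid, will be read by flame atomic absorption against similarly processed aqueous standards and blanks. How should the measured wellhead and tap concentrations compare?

The two points should give the same result, about 20 μg/L, within replicate scatter. Chromate passes through the softener, and both waters undergo the same procedure, in which the dithiocarbamate reduces chromium(VI) and forms extractable complexes. Each aliquot holds about 0.8 μg of chromium, giving up to 8 mg/L in the final solution, which is readily measured by flame atomic absorption.

A false difference could arise if the ions removed by softening interfered with the assay. The wellhead water contains about 2 mmol/L calcium and 0.6 mmol/L magnesium, against only 0.4 μmol/L chromium. If these consumed the chelator or suppressed the flame signal, the wellhead would read low and the softener would appear to add chromium.

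Either effect would require them to bind the reagent or reach the extract in quantity. Calcium and magnesium, however, have negligible affinity for this sulfur ligand at pH 3, as does the roughly 120 mg/L of sodium that replaces them. All three remain in the discarded water, with only traces reaching the flame. Both waters are also far too dilute for their difference in salt content to alter partitioning appreciably.

Other heavy metals do bind the reagent, but 0.1 mg/L amounts to roughly 2 μmol/L. A 0.25% reagent solution is about 15 mmol/L, and would remain in large excess even if diluted a hundredfold into the sample. Those metals cannot deprive chromium of chelator, and routine extraction losses are shared by the processed standards.

The straightforward reading therefore holds. We will report each mean and the tap-minus-wellhead difference with its confidence interval, expecting both means to lie near 20 μg/L and their difference to be indistinguishable from zero.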